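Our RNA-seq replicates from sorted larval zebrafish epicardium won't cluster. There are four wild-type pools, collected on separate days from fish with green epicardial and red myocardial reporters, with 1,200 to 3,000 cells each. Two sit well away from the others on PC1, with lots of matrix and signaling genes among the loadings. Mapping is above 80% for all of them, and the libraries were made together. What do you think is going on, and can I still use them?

My best bet is that the pools contain different mixtures of cells, and they may well be usable. Epicardial reporters such as tcf21 also label mesenchyme outside the heart, so variable carryover could produce those loadings.

I'd check these in order:

1. Look for other cell types. Compare tcf21, tbx18 and wt1b with pharyngeal and cartilage markers (dlx2a, barx1, col2a1a), myocardium (myl7) and endothelium (kdrl). Foreign markers rising together call for cleaner heart isolation or tighter singlet gates.
2. Check dissociation stress. High fosab, egr1 and hsp70l suggest harsher digestion, so shorten and standardize it.
3. Compare each day's red cutoff. Some ventricular epicardium can be weakly red with myl7:mCherry-CAAX, so stricter gates may enrich for outflow tract epicardium without changing general epicardial markers. Your line may differ, so image it, and keep dim red cells in future sorts if they are epicardial.
4. Compare stages. Epicardium matures quickly, so clean, unstressed pools could differ by age. Match morphology and collection time.
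5. Check complexity. If the outliers had the fewest cells and detected genes, suspect low input, which good mapping doesn't exclude.

With four samples, PC1 will always separate something, so also inspect pairwise correlations after filtering low counts, and revisit the sort files.

Keep all four unless you find independent evidence of contamination or failure, and see whether your conclusions hold without the suspect pair. If two are badly contaminated, use the others descriptively and collect more. Next time, photograph the hearts before digestion, sort equal cell numbers and collect comparison groups together.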